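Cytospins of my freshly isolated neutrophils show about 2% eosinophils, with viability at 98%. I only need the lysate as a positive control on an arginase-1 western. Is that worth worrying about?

No, that's a good preparation, so go ahead and lyse it. A few percent eosinophils is normal, particularly after density gradient isolation. Human neutrophils contain abundant arginase-1, and a positive control only has to give a clear band at the right size.

What can spoil it is proteolysis, because lysis releases elastase and other granule proteases. Wash the cells in PBS, lyse straight into hot Laemmli buffer at about 10 million cells per ml, and heat at 95°C for five to ten minutes. If you need RIPA for a protein assay, keep it ice cold and add a protease inhibitor cocktail plus fresh PMSF or AEBSF.

Load about 100,000 to 200,000 cell equivalents and expect a band at roughly 35 to 40 kDa. A smear or ladder beneath it usually means degradation. Freeze the rest in single-use aliquots at minus 80, and this one prep should cover many blots.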